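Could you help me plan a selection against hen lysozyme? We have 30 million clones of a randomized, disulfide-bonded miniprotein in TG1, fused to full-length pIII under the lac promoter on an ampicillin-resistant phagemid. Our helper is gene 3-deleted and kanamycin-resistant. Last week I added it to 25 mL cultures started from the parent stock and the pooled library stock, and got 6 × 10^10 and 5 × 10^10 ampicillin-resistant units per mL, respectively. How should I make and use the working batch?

Some randomized libraries give titers several logs below their parent's after superinfection, possibly because harmful variants spread through F pili. Those are worth producing in F-negative cells that carry the helper as a plasmid. Your pilot included the actual library, however, and it yielded about as well as the parent. Go ahead with ordinary superinfection, keeping your pilot's conditions wherever they differ from these.

1. Inoculate 100 mL of 2xYT containing 50 µg/mL ampicillin and 2% glucose from the library stock, to an OD600 of about 0.05. This supplies many cells per clone.
2. Shake at 37°C until the OD600 reaches about 0.5.
3. Add helper at your pilot's ratio, typically 10 to 20 particles per cell. Incubate at 37°C for 30 minutes standing and 30 minutes shaking gently.
4. Pellet the cells and resuspend them in glucose-free medium with 50 µg/mL ampicillin and 70 µg/mL kanamycin. Grow overnight with the temperature and induction conditions you used before.
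5. Spin out the cells and titer the supernatant on log-phase TG1. Plate separately on ampicillin for phagemid and kanamycin for packaged helper, which should be a small minority.
6. Work out copies per clone as titer × volume / library size. At your pilot titer, 1 mL gives about 1,700 copies, so concentration is unnecessary.
7. Sequence the starting and packaged pools to check diversity. Check display separately, since a good titer does not establish it.
8. Buffer and block the supernatant, incubate it with immobilized lysozyme, wash and elute. Run a surface without lysozyme alongside it to measure background.
9. Infect fresh TG1 with the eluate, neutralized if necessary, and plate on ampicillin with glucose. Count and pool the colonies, then return to step 1 with that pool.
10. After about three rounds, screen individual clones by phage ELISA and sequence the binders.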